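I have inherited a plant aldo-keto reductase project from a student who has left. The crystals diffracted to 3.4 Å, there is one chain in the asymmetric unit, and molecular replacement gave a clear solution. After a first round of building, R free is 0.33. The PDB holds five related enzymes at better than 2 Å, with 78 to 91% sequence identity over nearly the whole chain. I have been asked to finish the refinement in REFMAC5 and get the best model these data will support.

With so few reflections, I need outside information. My instinct is to add riding hydrogens, since they supply steric information and cost no parameters. But in REFMAC5 at worse than 3 Å they usually raise R free by about half a percentage point, so every script gets MAKE HYDROGEN NO. I will also keep automatic X-ray weighting. A small fixed weight feels cautious but usually does slightly worse, and resolution will not tell me the right value.

Here is my plan.

1. I will check that each homologue has at least 75% coverage and identity, preferring identity above 85%, and rank them by global plus local r.m.s.d. to my model, lowest first.
2. I will generate ProSMART restraints and run 40 cycles without jelly-body restraints, using EXTERNAL WEIGHT SCALE 10, EXTERNAL WEIGHT GMWT 0.02 and EXTERNAL DMAX 4.2.
3. I will give that output 20 cycles with only jelly-body restraints, at sigma 0.01, in place of the external ones. The runs stay separate because the first pulls the model towards the homologue and the second lets it relax into my data.
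4. I will repeat this with the closest one, two and three homologues, the most different one, two and three, and all five. I will also try backbone hydrogen-bond restraints and jelly-body restraints alone.
5. I will keep the lowest Q = R free + c × (best MolProbity percentile − this run's percentile), where c is the R free range divided by the percentile range, or zero if the percentiles are identical.

I expect R free to fall by two or three points, though picking a winner flatters it slightly. Ramachandran statistics should improve, and difference maps will show what needs rebuilding. If progress stalls, I will redo molecular replacement with other conformations.

The hydrogen penalty is unexplained and may differ in newer versions. If clashes persist, I will compare paired runs with and without hydrogens.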